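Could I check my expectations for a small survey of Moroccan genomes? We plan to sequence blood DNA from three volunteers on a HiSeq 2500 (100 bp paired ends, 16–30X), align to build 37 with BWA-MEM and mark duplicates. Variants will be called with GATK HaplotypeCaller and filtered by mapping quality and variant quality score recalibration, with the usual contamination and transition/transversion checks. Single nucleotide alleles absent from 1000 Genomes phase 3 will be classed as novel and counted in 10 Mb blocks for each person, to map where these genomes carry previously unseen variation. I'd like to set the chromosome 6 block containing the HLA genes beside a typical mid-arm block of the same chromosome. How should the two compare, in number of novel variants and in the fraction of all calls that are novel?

The HLA block will yield perhaps two to three times as many total calls as a typical block. Much of that diversity is old and shared between populations, so with a complete catalogue it would add few novel alleles and lower the novel fraction.

However, phase 3 was built largely from low-coverage short reads and is least complete where haplotypes diverge sharply from the reference, especially around HLA-DRB and HLA-DQ. Your deeper data and local reassembly will recover real alleles it missed, while misplaced paralogous reads will add false ones that filtering only partly removes. A typical block might hold roughly 13,000 calls per person, with a couple of hundred novel, so just a few hundred such calls would double the count. Check them against gnomAD and IPD-IMGT/HLA, and mask poorly mappable sequence.

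Expect clearly more novel calls in the HLA block. Its novel fraction may well be higher too, although that depends on filtering. The excess will mostly reflect catalogue gaps and alignment difficulty, so it should not be read as a hotspot of previously unseen Moroccan variation.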